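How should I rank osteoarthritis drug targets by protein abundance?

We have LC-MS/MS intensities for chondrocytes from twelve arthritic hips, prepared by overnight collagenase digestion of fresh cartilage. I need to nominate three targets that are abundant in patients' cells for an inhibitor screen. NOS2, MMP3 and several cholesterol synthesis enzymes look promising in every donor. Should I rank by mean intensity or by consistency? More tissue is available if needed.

Hold off on either ranking, because isolation itself raises those proteins. Chondrocytes stay alive in collagenase and respond to it, so an induced protein can look both abundant and consistent. Your existing intensities cannot tell you how much was there beforehand.

Get new cartilage and fix the fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C. Wash with PBS, then use 0.1% pronase for 1 hour and 0.1% type I collagenase overnight, both at 37°C. Such gentle crosslinking lets you recover cells and quantify some 7,000 proteins using SDS lysis, S-Trap digestion and data-independent acquisition. A quick digest with cycloheximide is no substitute in principle, since cells keep signaling and destroying unstable proteins.

Split several specimens, fixing one half before digestion and one afterward. Flag proteins that differ at least 1.5-fold in paired tests on log2 intensities, with Benjamini-Hochberg adjusted P below 0.05. Then rank using the halves fixed first. Your candidates may survive, but they must earn their place there. These values remain estimates of native levels, particularly for surface targets, which proteases can still clip.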